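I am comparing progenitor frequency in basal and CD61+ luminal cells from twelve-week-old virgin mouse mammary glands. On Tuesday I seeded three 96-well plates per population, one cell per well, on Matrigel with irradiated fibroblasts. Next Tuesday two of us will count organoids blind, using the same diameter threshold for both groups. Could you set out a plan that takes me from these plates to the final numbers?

Whether a clone can be seen depends on how large it grows, and luminal progenitors tend to make much smaller clones than basal ones. Expect inspection to find most productive basal wells but only about half of the luminal ones. That can create a frequency difference where none exists, and neither blinding nor a common threshold prevents it. You need to test each well for colony-forming cells.

1. On day 7, note which wells have visible structures. Do not fix the plates.
2. Harvest every well individually, including all that look empty. This is the step that matters most. Apply 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette to dissociate.
3. Move each harvest into adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Use 10 µM Y-27632 and 5% oxygen, or you will underdetect basal colony-forming cells. Plate everything from wells with small or no visible structures. Dilute large clones to countable densities, recording the fraction plated.
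4. Count epithelial colonies 6–7 days later. Any colony makes the source well positive.
5. Divide positive wells by assayed wells to get frequency. Divide colonies by the fraction plated to get each clone's output. Present output separately, with medians and distributions, since it spans orders of magnitude.
6. Tabulate visibility against the replating result for each population. Check whether requiring several colonies alters your conclusion, since an undivided founder could give one.

If six plates are too many, randomly sample both kinds of well in each population. Frequency is then v × a + (1 − v) × b, where v is the visible fraction, and a and b are the positive proportions of visible and empty-looking wells.

Culture may awaken latent potential, so add a direct colony assay of freshly sorted cells if you want pre-existing activity. Any claim about stem cells needs transplantation.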